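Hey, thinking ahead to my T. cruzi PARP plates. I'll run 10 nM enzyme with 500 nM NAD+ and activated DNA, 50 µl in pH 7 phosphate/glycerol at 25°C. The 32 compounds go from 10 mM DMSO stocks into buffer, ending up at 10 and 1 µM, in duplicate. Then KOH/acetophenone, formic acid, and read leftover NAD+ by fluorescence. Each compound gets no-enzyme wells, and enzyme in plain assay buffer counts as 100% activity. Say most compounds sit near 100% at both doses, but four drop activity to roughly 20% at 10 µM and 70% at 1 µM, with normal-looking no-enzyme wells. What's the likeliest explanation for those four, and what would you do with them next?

Your compound wells contain DMSO and your 100% reference doesn't, so any solvent effect on the enzyme wouldn't cancel. However, you only have 0.1% DMSO at 10 µM and 0.01% at 1 µM, which is very little to explain an 80% loss. More decisively, the inactive compounds carry the same amounts and sit near 100%.

Because inhibition appears as extra leftover NAD+, a compound that fluoresces, or forms a fluorophore during development, could also mimic a hit. That would raise its no-enzyme wells too, and yours look normal. What those wells can't reveal is a compound that aggregates or binds the activating DNA. Either would lower activity without occupying the catalytic site, though nothing here particularly suggests them.

The likeliest explanation is that the four are real inhibitors. Both doses fit an ordinary inhibition curve with an IC50 of roughly 2 to 3 µM under your conditions. I'd confirm them from fresh material with full curves from about 30 nM to 100 µM at constant DMSO, with matched vehicle wells and NAD+ consumption in the linear range. Check that potency survives 0.01% Triton and extra activated DNA, then test NAD+ competition and selectivity against human PARP-1 before moving into parasites.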